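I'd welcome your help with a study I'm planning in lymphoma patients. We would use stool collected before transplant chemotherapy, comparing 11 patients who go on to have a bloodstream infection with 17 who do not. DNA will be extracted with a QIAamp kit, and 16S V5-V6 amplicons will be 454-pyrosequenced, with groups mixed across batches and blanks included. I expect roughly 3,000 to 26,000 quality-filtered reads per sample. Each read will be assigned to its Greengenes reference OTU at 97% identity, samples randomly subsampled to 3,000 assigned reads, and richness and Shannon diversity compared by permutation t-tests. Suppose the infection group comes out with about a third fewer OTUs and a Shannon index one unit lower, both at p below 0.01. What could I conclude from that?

It helps to follow a bacterium from the gut to your table of counts. Once passed, it meets oxygen and cooler temperatures. An anaerobe may die, but its DNA still counts, while a facultative organism may multiply if the stool sits warm for many hours. Freezing stops that, and at extraction a tough Gram-positive cell may resist lysis more than its neighbours. These effects shape the profile, but to create your difference they would have to fall much more heavily on one group. The stool is collected before anyone knows the outcome and your batches are mixed, so that is unlikely.

Its 16S sequence then lands in a library of 3,000 or 26,000 reads. A rare organism is more likely to be seen in the deeper library, so could assigning reads before subsampling preserve that advantage? It would not here, because each read is matched to a fixed reference independently of its companions. Drawing 3,000 assigned reads afterwards gives that organism essentially the same chance of appearing whatever the original depth. Just check that your shallowest samples still have 3,000 reads after assignment.

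If the organism has no Greengenes match, it disappears from the count. Human gut bacteria are fairly well covered at 97% identity, however, and it would take a large, group-specific loss to remove a third of the OTUs and a whole Shannon unit. The fraction of reads assigned in each group will show whether anything like that occurred.

You could conclude that, in this cohort, patients who later developed bloodstream infection had substantially less diverse faecal bacterial communities before transplant chemotherapy. One Shannon unit, using natural logarithms, means about 2.7-fold fewer effective OTUs, or twofold using base two. That is a credible association and a candidate risk marker. It does not establish causation, since earlier antibiotics or illness could influence both diversity and infection.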